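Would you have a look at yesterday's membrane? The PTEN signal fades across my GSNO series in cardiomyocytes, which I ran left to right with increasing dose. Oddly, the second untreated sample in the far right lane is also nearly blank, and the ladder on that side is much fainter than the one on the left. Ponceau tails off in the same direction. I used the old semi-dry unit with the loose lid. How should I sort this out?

From your description, this is almost certainly uneven transfer, most likely because the loose lid left the right side in poor contact. GSNO can't fade a ladder or an untreated sample, so don't read a dose response from this membrane or try to rescue it by normalizing to Ponceau.

Rerun the same lysates, preferably in a wet tank at 100 V for 60 to 90 minutes with cooling, or in a semi-dry unit that closes properly. If you still have yesterday's gel, stain it with Coomassie. More protein left on the right would confirm the diagnosis.

If you have to use the old unit:

- Clean the plates, check for warping or corrosion, centre the stack and make sure the lid sits level with even pressure.
- Soak the papers thoroughly, wet the whole membrane (methanol first for PVDF) and roll out each layer, since a dry or uneven stack can give the same pattern.
- Test it with ladder across a spare gel. If the same side of the unit is still weak, retire it.

On the repeat, shuffle the dose order so that position can't mimic a GSNO effect, and keep an untreated sample and ladder at both ends. Check Ponceau before blocking, and only commit antibody once it looks even from edge to edge.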